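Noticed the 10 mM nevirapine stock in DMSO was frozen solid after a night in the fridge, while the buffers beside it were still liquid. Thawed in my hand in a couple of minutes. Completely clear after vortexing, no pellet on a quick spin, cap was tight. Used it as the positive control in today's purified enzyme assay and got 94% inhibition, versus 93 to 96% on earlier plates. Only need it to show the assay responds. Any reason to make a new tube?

No, keep using that tube. Pure DMSO freezes at about 18.5 °C, so it normally goes solid in the fridge while aqueous buffers stay liquid. Freezing is even mildly reassuring, because DMSO that has absorbed a lot of water stays liquid at 4 °C.

Nevirapine is a stable compound, and the main risk with a chilled stock is material coming out of solution, which you checked by vortexing and spinning. Today's 94% inhibition also sits within your earlier range. A nearly saturating dose wouldn't reveal a modest loss of potency, but that doesn't matter for showing that the assay responds, so today's control stands.

A few habits will keep the stock going:

- Let it thaw fully and reach room temperature before opening, since DMSO readily takes up moisture, then vortex and spin as you did today.
- If it needs to last for months, store it as 10 to 20 µL aliquots at -20 °C and keep one as your working tube.
- Make a fresh stock if you ever see crystals that won't redissolve with gentle warming, or if inhibition drifts down across plates while the uninhibited signal holds steady.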